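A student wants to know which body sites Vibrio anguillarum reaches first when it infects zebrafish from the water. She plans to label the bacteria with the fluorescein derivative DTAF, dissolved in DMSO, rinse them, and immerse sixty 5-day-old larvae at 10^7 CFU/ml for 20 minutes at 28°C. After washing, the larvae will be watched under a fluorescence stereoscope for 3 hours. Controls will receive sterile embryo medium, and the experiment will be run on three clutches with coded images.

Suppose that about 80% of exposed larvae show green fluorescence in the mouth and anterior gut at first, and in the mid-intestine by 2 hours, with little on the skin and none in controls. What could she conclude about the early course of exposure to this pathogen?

If this experiment misled you, the likeliest culprit would be the labelling step, because larvae in sterile medium control for autofluorescence but say nothing about what carries the dye. DTAF reacts with surface amines, so it could conceivably kill or immobilise the bacteria, leaving you tracking inert particles. To change the broad pattern, it would have to disable most cells, and healthy ones would have to go mainly somewhere else. That is unlikely. Mild DTAF labelling with dilute DMSO generally leaves bacteria viable, and five-day-old larvae have open mouths and swallow suspended bacteria, dead or alive. Plating the labelled suspension beside an unlabelled aliquot and looking at motility would confirm that your preparation is sound.

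Free dye could also be swallowed and light up the gut. However, the label is covalently attached, the bacteria are rinsed, and whatever remains is diluted again in the bath. Substantial carryover of reactive dye should also stain the exposed skin, where you see little. I would not expect it to explain the result.

The remaining limit is sensitivity. A stereoscope readily detects bacteria packed into the gut but can miss scattered cells on the skin or gills. This could easily hide a few early attachments, although it is unlikely to hide an accumulation comparable to the intestinal one.

You could reasonably conclude that, under these immersion conditions, the mouth and digestive tract are the main early sites of detectable accumulation. In about 80% of larvae, the bacteria are swallowed, appear in the anterior gut and reach the mid-intestine by two hours, with little retained on the skin after washing. That makes the gut a plausible portal of infection. Whether the bacteria then attach, multiply or cross the epithelium is a separate question for later time points and higher-resolution imaging.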